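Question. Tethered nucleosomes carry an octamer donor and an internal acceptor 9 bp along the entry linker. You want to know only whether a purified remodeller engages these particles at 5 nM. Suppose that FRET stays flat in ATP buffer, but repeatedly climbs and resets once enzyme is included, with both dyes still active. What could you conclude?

Model answer. A label beside a tight interface invites caution, because added bulk can hinder the motion being measured. An entry-side dye can impede sliding, so resets may be failed attempts. Reports are mixed, and anyone claiming natural reversal should compare labelled and unlabelled nucleosomes on a sliding gel. Binding without ATP can also produce rises and resets.

These effects mislead, however, only when the conclusion depends on what kind of event occurred. Here the question is simply whether the enzyme engages these particles. Binding, obstructed sliding and true reversal all require that it does. Conclude that the remodeller engages them at 5 nM, with no further controls needed for that claim.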